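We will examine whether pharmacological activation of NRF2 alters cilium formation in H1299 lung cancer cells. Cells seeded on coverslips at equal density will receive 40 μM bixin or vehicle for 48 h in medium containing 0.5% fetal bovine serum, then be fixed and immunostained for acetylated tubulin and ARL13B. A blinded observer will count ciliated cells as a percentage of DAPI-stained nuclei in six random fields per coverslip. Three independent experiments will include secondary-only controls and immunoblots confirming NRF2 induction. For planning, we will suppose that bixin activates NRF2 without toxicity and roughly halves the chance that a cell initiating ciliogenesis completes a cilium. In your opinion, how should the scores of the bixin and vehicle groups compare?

The bixin coverslips should show a lower percentage of ciliated cells, at roughly half the vehicle value. If 20% of vehicle cells were ciliated, for example, I would expect about 10% with bixin.

The main thing to consider is whether a drug that impairs cilium assembly can be seen in a count of all cilia present, since any formed before treatment might persist and dilute the difference. That would matter if the cultures were already extensively ciliated when bixin was added. However, H1299 cells divide rapidly in ordinary growth medium, and cycling cells resorb their cilia before mitosis, so the starting fraction should be low. Bixin is present throughout the 48 hours in low serum, when most of the scored cilia will form. Halving the chance of completion should therefore carry through fairly directly to the final score.

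The measurement suits the question. ARL13B distinguishes cilia from other acetylated microtubule structures, such as midbodies, and expressing the count per nucleus allows for differences in cell number between fields. Equal seeding and the assumed absence of toxicity should keep the cultures comparable, while blinding protects the judgement of short or faint cilia.

The six fields should be pooled for each coverslip, with the three independent experiments treated as the replicates. The absolute percentages may vary between runs, but bixin should fall below its matched vehicle control, with a ratio near 0.5.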